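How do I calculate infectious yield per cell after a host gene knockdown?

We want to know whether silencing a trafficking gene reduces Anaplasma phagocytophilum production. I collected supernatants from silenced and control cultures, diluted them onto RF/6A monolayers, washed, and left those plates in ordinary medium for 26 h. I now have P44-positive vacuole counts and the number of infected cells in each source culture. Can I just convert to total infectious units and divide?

The division is fine, but the titers need repeating. In RF/6A cells, vacuoles start discharging bacteria around 18 h after infection. Your readout plates had eight hours to lose original vacuoles and acquire small new ones, which can leave yields around a quarter of their true value. Do not multiply by four or assume that the error cancels between groups.

Collect new supernatants and plate the dilutions immediately, since free bacteria lose about half their infectivity in an hour at 37°C. At 16 h, bring every readout well to 105 µM chloramphenicol. This stops the bacterial protein synthesis needed for exit. Keep it there until you fix at 24 to 26 h, and check that counts halve across twofold dilutions.

Keep the drug out of the source cultures, where it would suppress the very release you are measuring.

The titer is mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ milliliters inoculated. Multiply by the supernatant volume and divide by infected source cells to get the infectious yield per cell at collection.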